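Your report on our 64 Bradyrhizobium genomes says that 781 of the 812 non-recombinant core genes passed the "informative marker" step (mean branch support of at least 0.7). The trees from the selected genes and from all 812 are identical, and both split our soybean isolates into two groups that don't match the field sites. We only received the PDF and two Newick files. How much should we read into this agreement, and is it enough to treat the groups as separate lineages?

Read very little into the agreement. The two datasets share 96% of their genes, so identical trees are almost guaranteed. The groups may well be real, but this comparison doesn't establish them as separate lineages.

The high pass rate could reflect informative genes or a lenient measure, since 0.7 is generally easier to reach with FastTree's local supports than with IQ-TREE's SH-aLRT or standard bootstraps. Either way, a gene's mean support doesn't tell you whether it backs your particular split.

Check in your Newick files that a long, supported branch separates the groups, then request the following:

- Get the alignments, gene trees, program and support method, plus gene and site concordance factors for that branch. Agreement from most genes is persuasive, whereas site concordance near 33% suggests little signal. If they used FastTree, have a sample of genes rescored with IQ-TREE before calling them informative.
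- Ask for average nucleotide identity (ANI) within and between groups, including type strains, or run FastANI on your assemblies. Between-group values below about 95% suggest separate species.
- Have assembly quality and sequencing batch compared between groups to exclude an artefact.

If concordance is high and ANI shows a clear gap, treat them as lineages, even within one species. Until then, call them two core-genome groups.

The mismatch with sites is unsurprising, because soybean fields often hold several Bradyrhizobium lineages. Include any inoculant strains used locally, as one group could descend from them.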